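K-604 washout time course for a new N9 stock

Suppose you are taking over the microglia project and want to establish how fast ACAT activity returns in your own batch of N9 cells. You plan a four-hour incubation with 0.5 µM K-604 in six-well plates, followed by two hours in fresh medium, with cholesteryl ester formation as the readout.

Labeling the living cells with oleate would suggest that the enzyme recovers to far more than its normal activity. Intact N9 cells overshoot vehicle after K-604 washout, yet the reconstituted enzyme only regains its usual level, in about an hour.

1. Rinse drug and vehicle wells identically so that handling affects both equally. Collect before rinsing and at 30, 60 and 120 minutes to bracket recovery.
2. Solubilize the enzyme with 75 µL per well of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS plus protease inhibitors.
3. Transfer 10 µL into 100 µL of mixed micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate). This step matters most, because every sample now has excess cholesterol while prior inhibition still shows.
4. Label the product with radioactive oleoyl-CoA for ten minutes at 37°C. Isolate it by chloroform:methanol (2:1) extraction and TLC, then count the cholesteryl ester.
5. Divide by protein to correct for loading, and log the time when treated samples reach their time-matched vehicle controls.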